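A crystallographer naturally assumes that the compound soaked into a crystal is the one to model. I read that quinoline N-oxides can defeat this assumption: their oxygen migrates to a ring carbon, probably during X-ray exposure.

A protein chemist similarly expects an azide dye to wait for its click partner. Yet millimolar azidocoumarin can react with a highly reactive cysteine, shedding nitrogen and forming an adduct. What I take from both is that routine handling can create new species.

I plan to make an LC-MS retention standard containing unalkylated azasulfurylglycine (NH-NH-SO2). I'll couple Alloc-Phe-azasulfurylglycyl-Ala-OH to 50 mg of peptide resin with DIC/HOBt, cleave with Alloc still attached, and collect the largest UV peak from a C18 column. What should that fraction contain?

I too am putting an uncommon group through reactive conditions. Activation stands where irradiation or dye incubation stood, and the susceptible site is the sulfonyl-bound hydrazide NH. Analogy can't name the product, but these fragments are known to transfer just their N-terminal residue, probably after deprotonation. My largest peak could well be that deletion, 165 Da light, giving a false reference time.

Even for an unalkylated target, then, I need temporary Fmoc on that nitrogen. I'll treat the tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4), liberate the acid with TFA, couple and cap. After two 30-minute treatments with 20% piperidine, I'll cleave and collect by mass.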